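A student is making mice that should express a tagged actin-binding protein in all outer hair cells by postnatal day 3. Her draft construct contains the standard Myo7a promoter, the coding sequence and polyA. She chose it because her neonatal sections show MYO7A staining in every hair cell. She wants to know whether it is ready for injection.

Replacing the promoter is the essential step, as these questions show.

**1. Why would the draft miss her target?**

The fragment follows only the canonical Myo7a isoform, whereas her antibody detects several isoforms together. She should expect strong expression in inner hair cells, weak expression in apical outer hair cells and almost none in basal ones, whose MYO7A probably comes from another start site. Generic introns or insulators are unlikely to change this native pattern.

**2. What could she build for day 3?**

She could join CAG, a loxP-flanked stop cassette, her coding sequence and polyA, then cross the line to an early driver such as Atoh1-Cre. Myo15-Cre starts around day 4, which is too late, and prestin drivers also begin after birth.

**3. How will she know that it works?**

No replacement is guaranteed, so she should image all three turns at day 3 with identical settings. For each hair cell type in each turn, she records the positive fraction and tag intensity divided by MYO6 intensity.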